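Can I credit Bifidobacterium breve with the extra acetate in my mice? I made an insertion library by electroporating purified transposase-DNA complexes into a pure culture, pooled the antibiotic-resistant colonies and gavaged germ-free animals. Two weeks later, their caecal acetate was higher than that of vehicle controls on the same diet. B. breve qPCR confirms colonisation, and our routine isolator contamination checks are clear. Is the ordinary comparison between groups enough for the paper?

Yes, you can go ahead with that comparison.

Pooled libraries need extra scrutiny when they are made by conjugation. A live E. coli donor can survive antibiotic plates that lack the diaminopimelic acid it requires, get scraped into the pool and turn up in germ-free mice. Because E. coli also makes acetate and is invisible to qPCR for the intended species, you would then have to test both the inoculum and the animals for it.

You delivered your transposon by electroporation, so there was never a donor to carry over. Even if the transposase or DNA was originally prepared from E. coli, the purified reagents do not bring a live mating partner with them. You have no need for donor plating or additional counterselection.

Compare acetate per gram of caecal contents between groups, allow for shared cages in the analysis, and report the difference with its confidence interval. Include the B. breve loads, the routine contamination checks and the way you built the library. It is reasonable to describe the increase as an effect of B. breve colonisation.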